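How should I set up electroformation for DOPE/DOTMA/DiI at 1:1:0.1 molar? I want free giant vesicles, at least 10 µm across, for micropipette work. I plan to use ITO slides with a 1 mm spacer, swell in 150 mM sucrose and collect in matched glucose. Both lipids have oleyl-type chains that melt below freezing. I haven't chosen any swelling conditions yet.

Best answer: Notice that you describe the melting of two components, while the third makes up nearly one molecule in twenty. An additive that abundant can change which structure a material adopts, so conditions that suit the host may not suit the blend. Swelling needs layers that can peel apart, and molten chains don't guarantee that.

Your additive is DiI. In the closely related DOPE/DOTAP mixture, about 5 mol% aromatic dye promotes connections between bilayers from roughly room temperature upward. That is probably why it gives essentially no usable vesicles without cooling, even with plasma cleaning and a stronger field. With DOTMA this is only a suspicion, but a bench run could make you abandon a workable formulation.

Aim for a temperature at which the complete mixture is lamellar as well as fluid. Borrow the DOTAP working value, and swell one chamber at 3 ± 1 °C for three hours, alongside an otherwise identical chamber at room temperature. Use a higher amplitude than for DOPC, stepping upward in further cold runs as needed. Transfer to glucose, wait 30 minutes at 20 °C and count only settled vesicles. If your mixture behaves like its relative, the cold chamber should clearly win.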